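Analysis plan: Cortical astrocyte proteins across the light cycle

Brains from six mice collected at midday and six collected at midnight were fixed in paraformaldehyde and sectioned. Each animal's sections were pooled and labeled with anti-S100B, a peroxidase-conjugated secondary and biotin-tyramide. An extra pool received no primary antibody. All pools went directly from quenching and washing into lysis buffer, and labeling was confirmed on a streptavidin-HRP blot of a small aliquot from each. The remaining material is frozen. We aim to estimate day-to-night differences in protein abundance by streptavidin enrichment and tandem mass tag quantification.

The natural first choice is to process all twelve samples identically and compare the two times directly, and that is what we will do.

Extra care is called for when some replicates have themselves been developed with avidin-biotin-peroxidase complex and Deep Space Black. Those are easily discarded for fear of blocked capture, although they remain usable after hot SDS extraction and should be retained and compared with unstained replicates. Here, labeling was verified on a membrane. No avidin or chromogen touched the material awaiting enrichment, so there is no stained subset to recover or adjust for.

Sample preparation will follow four steps.

1. We will complete extraction of each sample by sonication in 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate, followed by 60 minutes at 99 °C.
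2. Clarified extracts will be adjusted to the same protein input, reduced and alkylated.
3. After dilution to 2% SDS, biotinylated proteins will be collected on streptavidin beads, washed and digested in place.
4. The twelve digests and the control will be allocated at random to thirteen channels of a single 16-channel set.

The analysis will then follow four more.

5. We will review summed intensities before normalization to detect failed capture or tagging, and use the no-primary channel to flag likely background proteins.
6. The twelve experimental channels will be log2-transformed and median-normalized. The control will stay out of normalization because its signal should be much lower.
7. Principal component analysis and a clustered heatmap will screen for outliers. A sample will be removed only for a documented technical failure.
8. For each protein, we will fit a linear model with collection time as the sole predictor and the mouse as the unit of replication. We will report the midnight-minus-midday difference, its 95% confidence interval and a Benjamini-Hochberg adjusted p-value.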